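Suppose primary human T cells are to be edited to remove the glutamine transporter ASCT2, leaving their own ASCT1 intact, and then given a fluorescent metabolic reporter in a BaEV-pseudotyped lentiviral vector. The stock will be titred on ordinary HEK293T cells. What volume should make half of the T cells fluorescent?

A volume V added to N cells gives a positive fraction f = 1 − exp(−TV/N), where T is the titre on those particular cells. Half become positive when V = 0.69N/T.

Borrowing T from HEK293T assumes equal entry, yet that titre mostly reflects ASCT2. In HEK293T, tail-truncated BaEV alpharetroviral vectors enter hundreds of times less efficiently through overexpressed, tagged human ASCT1. Whether the gap is as large for lentiviral vectors and native ASCT1 in T cells is unsettled, so check it here.

Expose edited T cells, unedited T cells and HEK293T to nominal multiplicities of 0.1, 1 and 3, with mock and VSV-G controls. Count at least 100,000 cells each on day 3. From unsaturated, background-corrected samples, calculate T = −N ln(1 − f)/V. This sizes any shortfall without explaining it. If VSV-G is also poor, investigate cell health or a general block.

Spinoculation (1,200×g, 23 °C, 2 hours) recovers only several-fold in HEK293T. Keep BaEV if the edited cells' own titre makes the volume practical, and otherwise switch to VSV-G, provided its control works.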